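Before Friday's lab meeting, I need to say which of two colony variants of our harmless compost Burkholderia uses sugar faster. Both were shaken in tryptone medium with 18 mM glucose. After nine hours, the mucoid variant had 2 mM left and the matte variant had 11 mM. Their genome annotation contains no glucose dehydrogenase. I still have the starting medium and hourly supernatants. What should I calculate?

Assay those samples for gluconate first, and check for 2-ketogluconate. Even without an annotated dehydrogenase, Burkholderia can leave most of its glucose in the medium as gluconate and consume it later. The share differs among colony variants, so your apparent ranking could vanish or reverse.

At each hour, add glucose and both acids in mM. Subtract this from the starting sum and multiply by six for sugar carbon consumed in mmol/L. Compare those curves. If the assays must wait, say on Friday only that glucose disappears faster from the mucoid culture.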